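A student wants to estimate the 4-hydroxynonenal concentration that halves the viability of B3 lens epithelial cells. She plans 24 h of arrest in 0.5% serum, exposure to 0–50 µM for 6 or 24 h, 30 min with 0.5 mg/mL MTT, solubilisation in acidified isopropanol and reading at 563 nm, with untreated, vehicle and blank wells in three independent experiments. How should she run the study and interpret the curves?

She should seed equal numbers of cells, keeping them subconfluent and within the linear range of the assay. Density and medium volume need to be constant because cells and serum proteins consume 4-hydroxynonenal. After arrest, she should apply fresh dilutions, for example 0, 2.5, 5, 10, 15, 20, 30, 40 and 50 µM, to at least triplicate wells with matched solvent. At 6 or 24 h, she should replace the medium with MTT solution, incubate for exactly 30 min, dissolve the formazan completely and read at 563 nm.

MTT measures reducing activity, so could a reactive aldehyde lower the signal in cells that are still alive? To mislead her seriously, it would have to suppress reduction strongly at doses well below those that kill. Cells clear much of a dose within the first hours, however, and lasting metabolic failure is largely part of the injury that kills them. Such toxicity curves also tend to be steep. As a rough illustration, with a Hill slope of 3, even a 20% loss of signal per surviving cell would lower the estimated midpoint by only about 15%. Any effect would be greater at 6 h, when injured cells may not yet have died, but MTT remains suitable for this estimate.

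She should subtract the blanks, express readings as a percentage of the time-matched vehicle control, and confirm that vehicle and untreated wells agree. She should then fit a sigmoid against log concentration for each experiment and time. If a curve never falls to 50%, the result is reported as above 50 µM.

She can run the study as planned, expecting viability to fall with dose and the 24 h midpoint to be similar to or below the 6 h one. Each 50% crossing is her half-viability concentration by MTT, reported as the geometric mean and spread of the three experiments.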